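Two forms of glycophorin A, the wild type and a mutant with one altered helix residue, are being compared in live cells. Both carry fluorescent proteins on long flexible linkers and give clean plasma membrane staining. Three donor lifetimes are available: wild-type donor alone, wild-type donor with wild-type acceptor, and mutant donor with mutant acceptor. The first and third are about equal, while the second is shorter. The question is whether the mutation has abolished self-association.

A lifetime is the reciprocal of the summed rates that empty the excited state. Call the donor's intrinsic rate a and its transfer rate k. Then τD = 1/a and τDA = 1/(a + k), giving

E = k/(a + k) = 1 − τDA/τD.

The matching lifetimes establish only that

a(mutant) + k(mutant) ≈ a(wild type).

Concluding that k is zero requires equal intrinsic rates. Yet a remote substitution can come with a change in a as large as k, even in a normally behaving protein. A slower intrinsic decay plus continued transfer would give the same observation. Such changes are unexplained and their frequency is unknown, so a fourth measurement is essential.

Image mutant donor alone alongside the other three samples, matching session, compartment and settings. If its baseline differs beyond replicate scatter, verify the construct and its emission spectrum. Calculate each form's E from its own two amplitude-weighted lifetimes. Before declaring association lost, compare with a non-interacting membrane control across acceptor levels at low density, and seek independent biochemical confirmation.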